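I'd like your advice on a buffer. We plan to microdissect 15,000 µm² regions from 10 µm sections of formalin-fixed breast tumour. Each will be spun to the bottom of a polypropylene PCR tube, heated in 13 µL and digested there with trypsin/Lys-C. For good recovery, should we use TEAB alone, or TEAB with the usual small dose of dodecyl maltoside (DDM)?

With any protective additive, I first ask whether there is something to protect against, because otherwise it can only be neutral or harmful. Samples much like yours can give fewer identifications with DDM when they are processed in droplets hanging from Teflon, where there is probably little adsorption to prevent. That effect is unexplained and reports are mixed, so you would need to test it if you moved to such a chip.

Your plan has neither the Teflon nor the suspended drop. The extract will spend the whole preparation against polypropylene, which readily takes up protein and peptides from such small samples. Choose the second buffer. Add DDM at your normal low-input dose before heating, leave it in through digestion, and carry on in the same tube.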